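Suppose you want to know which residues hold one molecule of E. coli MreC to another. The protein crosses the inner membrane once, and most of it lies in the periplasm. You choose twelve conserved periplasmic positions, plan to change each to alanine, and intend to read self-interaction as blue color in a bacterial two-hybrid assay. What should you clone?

Clone residues 33–367, with no anchor and no signal peptide. Yes, we are putting a periplasmic domain in the cytoplasm on purpose. Your instinct is to preserve topology, but some MreC mutants stay as blue as wild type at full length while their isolated domains lose signal. You would walk right past them.

So put each alanine into both the T18 and T25 domain fusions, co-transform BTH101, and spot on selective X-gal plates with IPTG, beside wild type and empty vectors. Read them after a night at 30°C.

Now, what does a white spot give you? A candidate, because a degraded or misfolded domain could be white too. An immunoblot will catch degradation, though it cannot see misfolding. Then return to the whole protein. Put the mutation into otherwise cysteine-free MreC carrying L108C, make sure its phenotype survives the move, and crosslink with bismaleimidoethane. Less dimer than in the L108C parent can mean that the subunits separated or changed shape.

For our twelve alanines, then, choose with the domain, blot the negatives, and crosslink those at full length.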